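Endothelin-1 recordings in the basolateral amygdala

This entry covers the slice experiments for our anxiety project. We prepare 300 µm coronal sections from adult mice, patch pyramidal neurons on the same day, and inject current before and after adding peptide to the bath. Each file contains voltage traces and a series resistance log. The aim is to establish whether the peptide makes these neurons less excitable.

These traces come from neurons lying among vessels that remain contractile. At 1 nM or above, endothelin-1 narrows those vessels, recordings deteriorate and action potentials vanish.

1. Add 100 µL of 100 nM peptide per 50 mL of bath, because 200 pM should spare vessels while partly reducing firing.
2. Image a neighboring large vessel and reduce the dose if it narrows, because this limit is thinly supported.
3. Confirm stability by requiring series resistance within 15% of baseline for 30 minutes.
4. Retest nanomolar silencing at 200 pM or less, because it may reflect movement or injury.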